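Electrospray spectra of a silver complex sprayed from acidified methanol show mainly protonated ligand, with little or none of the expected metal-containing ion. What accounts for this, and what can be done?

Most likely the acid is stripping the ligand from the silver. Silver complexes exchange ligands rapidly, and dilution and the rising acidity of the shrinking droplets both favor protonated ligand, which also ionizes very efficiently. The spectrum therefore says little against the complex being intact in the original sample.

Leave out the acid and infuse a fresh solution, around 10 to 50 µM, in neat methanol or in dichloromethane with a little methanol. Acetonitrile also works, although it competes for silver. Flush the line well first and bypass the LC, because residual acid and chloride can be enough to spoil the result.

If free ligand still dominates, suspect fragmentation in the source. Lower the cone voltage to about 10 to 20 V and reduce the source temperature. A metal-containing ion that grows as you do this confirms the cause.

The other possibility is that the complex is neutral, as many silver halide complexes are, and so gives little signal. Look for the ion formed by halide loss and for the bis-ligand silver cation, or add a trace of silver triflate, remembering that this can create complexes that weren't there before.

Scan high enough to catch dimers, and search for the nearly equal silver-107 and silver-109 pair, two mass units apart. If nothing survives, try nanospray or cold-spray ionization, or establish coordination by NMR and elemental analysis.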